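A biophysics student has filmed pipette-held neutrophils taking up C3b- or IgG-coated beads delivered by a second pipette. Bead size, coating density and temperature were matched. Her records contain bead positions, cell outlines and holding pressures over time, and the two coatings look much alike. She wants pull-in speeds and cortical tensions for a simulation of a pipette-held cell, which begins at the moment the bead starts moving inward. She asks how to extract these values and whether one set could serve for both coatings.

Start with how a recording arises. A bead binds, the cell begins engulfing with some probability p, and the bead then follows a trajectory x(t). A count of engulfments depends on p, whereas a speed is measured given that engulfment has begun.

Trouble arises when pipette counts stand in for p in suspension. Held cells readily engulf both coatings, although freely mixed cells leave many bound C3b beads outside. Ranking opsonins therefore calls for free mixing and measuring how much cell-associated fluorescence survives an external quencher.

This simulation, however, describes a held cell whose bead is already moving inward. The probability p never enters it, so the ordinary micropipette analysis is right.

1. Calibrate distance and time, and measure the bead's position x relative to the cell body so that movement of the whole cell does not count as pulling.

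2. Over the roughly steady inward phase, x(t) = x₀ − vt. Fit a line, and take the magnitude of its slope as the pull-in speed v.

3. For tension, choose frames in which suction holds a stationary, roughly hemispherical projection in the pipette. Record the pipette's inner radius Rp, the cell body's radius Rc and the suction ΔP.

4. By Laplace's law, a cortical tension T produces a pressure jump of 2T/Rp across the projection and 2T/Rc across the body. Both share one internal pressure, so subtraction gives ΔP = 2T(1/Rp − 1/Rc).

5. Rearrange to obtain T = ΔP/[2(1/Rp − 1/Rc)], and evaluate it at comparable stages of uptake.

6. Summarize v and T for each coating within each donor, and estimate the differences with their uncertainty.

If the plausible differences are too small to affect the simulation, one parameter set will serve. Similar values are expected, because the two coatings give much the same pull-in speed and tension in held cells. She can proceed with the recordings she has.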